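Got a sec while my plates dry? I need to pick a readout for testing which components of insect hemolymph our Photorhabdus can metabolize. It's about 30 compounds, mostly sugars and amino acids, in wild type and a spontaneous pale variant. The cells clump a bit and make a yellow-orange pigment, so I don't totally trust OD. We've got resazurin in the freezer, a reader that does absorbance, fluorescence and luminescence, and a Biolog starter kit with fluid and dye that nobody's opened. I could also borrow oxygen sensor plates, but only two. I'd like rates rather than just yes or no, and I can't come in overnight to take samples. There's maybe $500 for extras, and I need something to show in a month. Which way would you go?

I'd run the Biolog dye kinetically in ordinary plates with your own compounds, but replace the kit's IF-0a fluid, which may inhibit Photorhabdus. Use ammonium-free M9 salts with 0.05% casamino acids, since your strains may need organic nitrogen. The pigment interferes little at 590 nm, and the reader can collect rates overnight.

- Use 100 µL of washed cells at about OD 0.05 with 10 to 20 mM substrate, reading every 15 minutes for 48 hours at 28°C.
- Include no-substrate, no-cell and no-dye controls, the last to track clumping.
- Compare early slopes across three independent cultures, normalizing each strain to glucose because variants can reduce dye differently.

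Pilot a few compounds this week in both fluids, equally supplemented, to check the inhibition in your strains. Lower the cell density or casamino acids if no-substrate wells color, and add 0.01% yeast extract if the signal is weak. Resazurin is a more sensitive fallback, though its fluorescence fades with further reduction. Save the oxygen plates for confirming strain differences, and spend the money on substrates and extra dye.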